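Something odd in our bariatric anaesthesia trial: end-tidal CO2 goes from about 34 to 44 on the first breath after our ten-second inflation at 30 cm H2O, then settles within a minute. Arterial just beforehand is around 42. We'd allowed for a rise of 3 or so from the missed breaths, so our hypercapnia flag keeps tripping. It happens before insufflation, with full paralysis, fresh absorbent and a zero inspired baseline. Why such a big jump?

Most likely this is normal physiology: a ten-second inflation briefly removes the usual arterial to end-tidal gap, which your allowance assumed would persist. Your 34 sits 8 below arterial because poorly perfused alveoli dilute the sample and short breaths miss slowly emptying units. During the hold, alveolar gas probably mixes and rises towards mixed venous PCO2, and the large exhalation then delivers it to the sensor. That breath tends to land at or just above the preceding arterial value, give or take several mm Hg, so 44 fits your 42.

The size is less certain in bariatric patients, so draw a gas just after release in a few. I'd expect only a few mm Hg of change.

I'd amend the flag to ignore the 90 seconds after release and require a minute of sustained elevation, identically in all arms. Keep the raw values, and check a gas if CO2 stays high.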